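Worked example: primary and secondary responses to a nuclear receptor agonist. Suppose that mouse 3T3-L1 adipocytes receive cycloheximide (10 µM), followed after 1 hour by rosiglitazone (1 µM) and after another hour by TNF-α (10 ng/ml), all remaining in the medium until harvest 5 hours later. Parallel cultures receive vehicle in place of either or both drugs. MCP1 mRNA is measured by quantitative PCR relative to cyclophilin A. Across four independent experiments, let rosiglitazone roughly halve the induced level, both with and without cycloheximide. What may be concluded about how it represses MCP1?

The cycloheximide dose is 10 µM, or about 2.8 µg/ml, which is lower than the commonly used 10 µg/ml. Could enough translation survive to make a repressor? This concentration is still well above that needed for half-maximal inhibition in mammalian cells and should block most synthesis, roughly 90%. The drug is added an hour before rosiglitazone and remains present throughout the seven hours. A newly induced repressor would therefore reach only a small fraction of its usual level, and repression should weaken noticeably. Instead, it is equally strong with and without cycloheximide across four experiments, making residual translation an unlikely explanation.

Cycloheximide can itself raise MCP1 mRNA, but each rosiglitazone effect is measured against its matching control, so the twofold reductions are comparable.

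The repression is therefore best read as a primary response that does not require new protein synthesis. It fits existing PPARγ interfering with TNF-α-driven transcription, for example through NF-κB or its cofactors, although it does not imply that the receptor binds the MCP1 gene itself.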